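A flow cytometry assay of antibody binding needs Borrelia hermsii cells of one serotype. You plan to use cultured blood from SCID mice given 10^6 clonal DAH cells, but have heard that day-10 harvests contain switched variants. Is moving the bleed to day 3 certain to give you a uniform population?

No. Switching proceeds without antibody, and most such day-10 cultures do contain founder plus variants, but an earlier bleed could fail if those variants trace back to your stock or to growth in broth. The clean day-3 typing known for DAH applies to immunocompetent mice.

Amplify, digest and sequence the vmp expression locus from your stock and both bleeds, before and after culturing, alongside a reference mixture. Look for surplus bands or doubled peaks. If they occur only on day 10 and early yield suffices, try day 3, typing each culture before staining.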